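Seeing two brain scans return the same axon radius, you might think the measurement had been validated. But the radius can be calculated either from the signal's mean over directions or from its spread, and those answers can differ while each repeats beautifully. Support cells missing from the model may be responsible.

Notice what rescanning holds constant. It uses the same formula, so the formula's errors come back intact. You discover them only by taking another route to the same number. Keep that in mind as we design an experiment.

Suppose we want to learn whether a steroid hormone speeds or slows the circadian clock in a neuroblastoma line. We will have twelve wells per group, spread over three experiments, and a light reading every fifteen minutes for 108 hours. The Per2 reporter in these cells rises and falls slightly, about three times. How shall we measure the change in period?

Our wells are the rescans, and our rule for extracting period is the radius formula. If the waves change shape as they go, each rule will be pushed differently, and all twelve wells may be pushed together. That is probably why something worse than an offset can happen here: the same weak traces can show a significantly faster clock by one rule and a significantly slower one by another.

No rule is known to be best, so we use five. Detrend the traces, take hours 24 to 96, and fit a damped cosine. Then time the peaks, the troughs, the rising mean-crossings and the falling mean-crossings. A second sinusoidal fit is a poor substitute, because it assumes much the same shape. Test each estimator separately, shuffling labels 10,000 times within experiments, and apply a Bonferroni correction. When the signs agree, state the direction and range. When significant effects have opposite signs, show all five and call the effect unresolved.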